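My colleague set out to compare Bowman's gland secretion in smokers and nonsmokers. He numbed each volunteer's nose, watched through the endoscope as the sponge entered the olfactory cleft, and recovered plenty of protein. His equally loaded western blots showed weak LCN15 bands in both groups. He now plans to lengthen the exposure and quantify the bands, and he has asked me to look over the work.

The collection needs changing before the exposure does. Seeing the sponge in the cleft establishes its position, and respiratory mucus is also rich in protein, so neither observation shows that he sampled olfactory mucosa. That tissue occurs in deep patches that a sponge probably largely misses.

I recommend a small head-down lavage. With the volunteer kneeling face down, forehead touching the floor, he should put 1 mL of saline at 37°C into one nostril. A minute later, the volunteer stands and the runoff goes into a tube, then into liquid nitrogen and storage at −80°C. The fluid will be far more dilute, but should carry about tenfold more LCN15 per microgram of protein. He can start at 2 µg per lane and should match his groups for age.

Support for this method is still slim, so he should also leave a sponge in the nostril for ten minutes as a respiratory reference. Dividing the lavage's LCN15-to-protein ratio by the reference ratio gives its enrichment. If that is only a few-fold, he should check posture first.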